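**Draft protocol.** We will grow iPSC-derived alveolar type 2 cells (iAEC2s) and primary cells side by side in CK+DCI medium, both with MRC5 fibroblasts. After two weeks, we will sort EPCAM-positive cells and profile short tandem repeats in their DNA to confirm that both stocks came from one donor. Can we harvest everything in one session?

**Comments.** Unlike cells share one culture recipe here, which can shortchange whichever it suits less. MRC5 cells lower SFTPC in iAEC2s within a week and turn some into KRT17-positive transitional cells. An expression benchmark therefore needs feeder-free iAEC2s, plated about seven days before capture against 21 for primary cells.

That drift may well occur in your wells, but it can mislead only a measurement that depends on cell state. A transitional cell still carries its donor's repeats, so your plan stands.

1. Seed both stocks together, with fibroblasts as drafted.
2. Harvest and sort them in one session.
3. Extract DNA and compare the profiles.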